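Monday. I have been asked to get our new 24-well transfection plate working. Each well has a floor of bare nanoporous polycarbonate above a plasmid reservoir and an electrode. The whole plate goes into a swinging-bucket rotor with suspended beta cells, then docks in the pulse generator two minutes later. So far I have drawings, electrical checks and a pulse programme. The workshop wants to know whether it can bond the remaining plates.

Delivery through a pore appears to depend on the cell sealing over it, and centrifugation does not guarantee that seal. Our plate allows just two minutes for adhesion, so I expect little uptake on bare plastic. I cannot count on PVP or fibronectin either. Before bonding, I will have some membranes given roughly 12 nm of alumina by atomic layer deposition at 90 °C, which should help greatly. Since support is limited to INS-1 cells, I will first pulse alumina and bare wells together and read labelled plasmid uptake straight away.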